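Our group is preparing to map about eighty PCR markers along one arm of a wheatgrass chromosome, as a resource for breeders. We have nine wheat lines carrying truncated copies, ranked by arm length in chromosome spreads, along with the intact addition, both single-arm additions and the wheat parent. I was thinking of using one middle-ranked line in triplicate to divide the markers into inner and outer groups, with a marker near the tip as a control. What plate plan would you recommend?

I would put all nine lines on the plates before adding replicates. Your first split depends on the middle line lacking everything beyond its visible end, and a chromosome spread cannot establish that.

In Chinese Spring wheat, the apparently terminal deletion 4AL-13 still contains sequence from near the tip, so some distal markers look proximal when it is read alone. On the same arm, measured lengths put several distal breakpoints in the wrong order. It isn't established how common either problem is in material like yours, but your design could miss both. Triplicates agree about DNA that is really there, and your tip control stays negative unless it lies inside the retained piece.

Here is the plan.

1. For each marker, run the nine lines together with the intact addition, the wheat parent and the two arm additions. These show that the assay works, is specific to wheatgrass and belongs to the right arm.

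2. Make a table with markers as rows and lines as columns, from shortest to longest. Rearrange the columns until each line, as nearly as possible, contains all the markers of the one before. True terminal deletions must nest this way, so let the markers overrule the microscope ranking.

3. Put a marker on the inner side of a break only if it is present in that line and in every column to its right. This requirement matters most.

4. Look for bands in one line that are missing from less deleted lines. If moving columns cannot resolve them, suspect a retained fragment, and assign those markers a separate bin from the other eight lines.

5. Check the placements against a genetic map, because the table alone will not fully locate a fragment.

Once dense genotyping confirms that your middle line is a simple terminal deletion, using it alone for later markers is reasonable. For these eighty, run the complete set.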